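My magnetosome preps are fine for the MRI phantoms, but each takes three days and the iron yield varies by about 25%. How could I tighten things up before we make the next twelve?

I'd stop making them as twelve independent preps. Much of that scatter probably comes from the cultures, since magnetite production is very sensitive to oxygen. Grow all the biomass first, pool it, and freeze equal weighed pellets at -80 °C, with a couple of spares. Then process four at a time, after a pilot to confirm that frozen paste gives your usual relaxivity.

To locate the variation, check your old records. If iron per gram of paste is steady, the difference is just biomass. Otherwise, measure iron in the whole lysate and final stock for the next few runs. Variable starting iron points to culture, while variable recovery points to lysis or washing. Digest one stock in triplicate too, mixing before each draw, because settling alone can cause considerable scatter.

For the cultures, fix the inoculum age, fill volume, shaking speed and iron addition, typically 50 to 100 µM ferric citrate. Harvest at a set OD and magnetic response rather than by the clock. Lyse at a fixed ratio, such as 10 mL of buffer per gram, with identical settings. Count cells before and after, aiming for about 99% lysis. Poor lysis can raise the apparent yield, because unbroken cells carry non-magnetite iron through the washes and even a sucrose cushion. Keep the tubes, magnet position and collection times the same, and pipette off supernatants rather than pouring. Leave the first supernatant on a magnet overnight once to see what you're losing.

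The washes are the best place to save time. Narrow tubes against a strong magnet clear much faster than a beaker, and you can stop once the supernatant's A280 levels off, which may take only five or six rounds. If you use a sucrose cushion, try omitting it, since phantoms rarely need that purity. Starting from frozen paste, a day to a day and a half is realistic.

Finally, dilute every stock to the same measured iron concentration and refrigerate under nitrogen, as oxidation and clumping can shift relaxivity. If the twelve must be biological replicates, keep the cultures separate and grow about a third extra to cover low yields.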